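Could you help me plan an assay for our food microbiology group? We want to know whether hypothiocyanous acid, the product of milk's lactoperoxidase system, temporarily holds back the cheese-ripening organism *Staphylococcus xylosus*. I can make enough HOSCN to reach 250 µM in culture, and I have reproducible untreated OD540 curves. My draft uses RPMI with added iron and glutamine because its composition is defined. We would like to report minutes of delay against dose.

Make LB your starting medium, because RPMI alone could make your organism look insensitive. Although a low-thiol medium ought to spare the oxidant, *S. aureus* COL is barely delayed by 250 µM in supplemented RPMI. In LB, it loses one to two hours at around 135–250 µM and then recovers. This unexplained difference rests on that one strain, so test it in yours.

Use newly made HOSCN with the enzyme filtered out. Quantify it by 2-nitro-5-thiobenzoate bleaching, where molarity at 1 cm equals ΔA412 × dilution factor / (2 × 14,150).

Challenge cultures in both media with 250 µM from the same preparation. Inhibition confined to LB indicates a medium effect. If both keep growing, examine the stock before claiming tolerance.

In the responsive medium, split three independent cultures at an OD540 of 0.5 and apply 0, 95, 135, 175 and 250 µM in buffer-matched volumes. Measure the delay against the control over four hours, and plate before and during the stall to detect killing. Report the medium with every delay, since milk needs its own titration.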